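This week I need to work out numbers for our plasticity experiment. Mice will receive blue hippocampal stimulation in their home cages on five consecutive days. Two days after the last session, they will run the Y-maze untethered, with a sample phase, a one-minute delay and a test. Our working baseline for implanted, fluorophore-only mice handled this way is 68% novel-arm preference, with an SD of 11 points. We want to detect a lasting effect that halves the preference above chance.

Can I use the baseline we already have? I would distrust it if we were introducing light into the delay and test. That schedule can flatten preference in controls with no opsin at all, possibly by drawing their attention away from the arms, and I would then want a pilot before committing animals.

Here, though, the final pulse comes two days before anyone enters the maze. There is no light to compete with exploration, and our reference animals had the same surgery and handling. So I'll keep 68% and do the ordinary calculation.

Chance is 50%, which leaves 18 points of preference. Halving that gives an expected difference of 9 points. The usual approximation for 80% power with a two-sided 5% test is 16 times the variance divided by the squared difference. That comes to 16 × 121/81, or about 24 mice in each group.

I'll request that number plus our normal allowance for misplaced implants. Opsin and control animals will run interleaved, with blind scoring, and I'll verify control preference as always before comparing them.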